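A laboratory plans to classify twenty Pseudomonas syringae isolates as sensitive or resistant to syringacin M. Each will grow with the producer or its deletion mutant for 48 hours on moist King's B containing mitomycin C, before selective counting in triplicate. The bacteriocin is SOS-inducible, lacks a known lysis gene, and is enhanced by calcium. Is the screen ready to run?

The screen takes production as proof of exposure. Yet a molecule left on the wrong side of a boundary cannot act, however plentiful it is. The chaperone Hsc70, for example, restrains a transcription factor in the nucleus, but in cells lacking its import carrier, extra Hsc70 stays mostly cytoplasmic and fails to lower that factor's reporter signal.

Here the boundary is probably the producer's envelope. Mitomycin C increases transcription without causing suppression, and UV-B is no substitute. Sensitive isolates would be filed as resistant.

Replace induction with drying, which liberates the protein, and regrowth. Grow the mixtures on filter discs on 1 mM CaCl₂ overlays for 16 hours at 28°C. Dry for four hours at 33% humidity, transfer unrinsed to fresh plates, and count at hour 48. Since isolates may tolerate drying differently, score each against its own dried mutant mixture. The method rests on one strain pair, so include a known sensitive strain, and trust no negative unless that control is suppressed.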